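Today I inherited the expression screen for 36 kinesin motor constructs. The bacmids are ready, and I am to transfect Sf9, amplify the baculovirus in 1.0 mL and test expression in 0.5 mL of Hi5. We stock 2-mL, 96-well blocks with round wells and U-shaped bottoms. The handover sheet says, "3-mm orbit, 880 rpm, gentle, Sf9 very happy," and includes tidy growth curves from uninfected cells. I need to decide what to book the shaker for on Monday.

I should run everything at 1,200 rpm. Those curves describe small, healthy cells, whereas Hi5 are bigger and liable to settle at 880. Could I stay gentle just for amplification? No, because infected Sf9 swell, and 25% more diameter makes them sink roughly 1.6 times faster. I would risk uneven virus before expression even began.

Only one laboratory's optimization supports the number, so I'll check my Hi5 and swollen Sf9 for sediment right after stopping. If resuspending raises the count near the surface, they are still settling.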